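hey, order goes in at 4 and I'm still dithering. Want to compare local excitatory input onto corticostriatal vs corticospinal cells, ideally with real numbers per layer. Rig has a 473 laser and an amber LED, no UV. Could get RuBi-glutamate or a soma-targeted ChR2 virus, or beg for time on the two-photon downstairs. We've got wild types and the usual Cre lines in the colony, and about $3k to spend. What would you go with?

Order RuBi-glutamate and red retrobeads. Your 473 laser will map every layer without the expression differences that confound ChR2 comparisons. Soma-targeted ChR2 wins for genetically defined inputs, and two-photon for single-cell resolution.

Wild types suffice for the comparison, but uncaging also fires PV interneurons, which can suppress presynaptic spikes unevenly across layers. For better per-layer numbers (still lower bounds), add Cre-dependent eNpHR3.0 virus, inject PV-Cre mice 2 to 4 weeks ahead, and map with and without amber around each flash. Check that amber alone doesn't uncage RuBi.

Inject beads into cervical cord or contralateral dorsolateral striatum (corticospinal collaterals reach the ipsilateral side), and allow about a week. Compare cells at matched depths.

Start with 100 to 300 µM RuBi, recirculating 5 to 10 mL, with 1 to 2 ms flashes on a 16 by 16 grid at 100 µm spacing. Calibrate spikes per flash cell-attached in each layer, under matching illumination, so that the numbers are comparable.

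Work under dim red light, and find labelled cells before adding RuBi, since imaging light can uncage it.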